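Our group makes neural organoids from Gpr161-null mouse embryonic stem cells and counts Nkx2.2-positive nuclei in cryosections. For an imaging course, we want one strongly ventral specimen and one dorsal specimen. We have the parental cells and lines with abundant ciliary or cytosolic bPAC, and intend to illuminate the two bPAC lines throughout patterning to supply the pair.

These counts reflect Hedgehog activity over days. Cyclases make cAMP, which activates PKA, favouring GLI3 repressor and lowering ventral fate. Location protects the cytosolic specimen only if its cAMP stays out of that chain. In human GPR161-null organoids, prolonged cytosolic production dorsalises, as do ciliary production and forskolin, so your pair could be two dorsal specimens. Use the parent as the ventral example. Carry-over to mouse is uncertain, so pilot forskolin and stain lit and dark cytosolic siblings. If forskolin rescues, plan for cytosolic bPAC to rescue too.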